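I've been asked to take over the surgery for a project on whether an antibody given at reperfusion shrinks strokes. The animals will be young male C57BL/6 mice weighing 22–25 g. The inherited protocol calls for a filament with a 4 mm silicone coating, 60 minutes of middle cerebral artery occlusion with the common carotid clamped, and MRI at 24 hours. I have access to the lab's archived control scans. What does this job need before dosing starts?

I should check the archive for posterior infarcts and, if they are there, pilot an operation that leaves the common carotid open. Even a temporary clamp can infarct the posterior cerebral artery territory, roughly doubling the lesion and worsening deficits. A few such mice in one group could imitate or hide an antibody effect. This is known in young Charles River C57BL/6 males at our timings, but results differ between labs and our supplier's mice may behave differently.

I'll have a blinded reader score about 20 scans for hippocampal and thalamic infarcts, and I'll account for mice that died or were excluded before imaging. If there are none, I'll keep the protocol and go on scoring, since a low rate could be missed. Otherwise, I'll train on these steps, allowing about 10–15 minutes more than for common carotid insertion.

1. I'll expose the pterygopalatine artery, which I can do by retracting the hyoid rostrally and dividing the occipital artery.
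2. I'll tie the pterygopalatine artery temporarily, because collateral flow weakens ischemia when both it and the carotid are open.
3. I'll insert a filament with a 1.5 mm coating through the external carotid. A 0.23 mm tip suits our weights. Our 4 mm coating can cause posterior infarcts even with the carotid open, probably by blocking the posterior artery's origin.
4. I'll keep the common carotid open throughout occlusion, so that it supplies the posterior territory past the short filament. Laser Doppler must show cortical flow falling by more than 80%.
5. After 60 minutes, I'll withdraw the filament and release the tie.

Pilot mice will be randomized between the old and new operations. If posterior infarcts persist, I'll examine filament depth, carotid patency and the posterior artery's connection to the basilar artery. If they become rarer and the flow criterion is met, I'll use the new operation for the antibody study.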